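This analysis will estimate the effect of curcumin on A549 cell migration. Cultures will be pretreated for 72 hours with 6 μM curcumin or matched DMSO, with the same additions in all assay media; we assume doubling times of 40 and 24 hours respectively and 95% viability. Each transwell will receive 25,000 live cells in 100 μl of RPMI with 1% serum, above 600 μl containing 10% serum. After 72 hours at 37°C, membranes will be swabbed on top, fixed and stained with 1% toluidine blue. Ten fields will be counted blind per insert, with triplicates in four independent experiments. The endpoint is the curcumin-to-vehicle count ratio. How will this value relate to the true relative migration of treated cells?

The obvious reading is that a ratio below one measures reduced migration, since each insert starts with the same number of live cells and counting is blind.

However, cells keep dividing on both sides of the membrane during the 72-hour assay. At the assumed rates, vehicle cells complete three doublings, an eightfold increase, while treated cells complete 1.8, about a 3.5-fold increase. Growth alone would therefore give a ratio of roughly 0.44 even if migration were identical. Equal seeding and 95% viability do not correct this. Low serum above the membrane and crowding may narrow the gap, but serum diffuses upward over three days and cells that have crossed sit in serum-rich medium, so a substantial difference should remain.

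The count ratio will thus understate the relative migration of treated cells, by up to about 2.3-fold on these assumptions, and exaggerate inhibition. A value near 0.4 to 0.5 could mean no effect on migration at all, and replication will only reproduce the bias.

We will therefore shorten the assay to about 12 hours, when growth alone would give roughly 0.87, and normalize to total cell numbers in parallel inserts that are left unswabbed. Alternatively, we can arrest division in both groups with mitomycin C, checking that viability is retained. Only a reduction that persists under those conditions will be read as impaired migration, and the 72-hour ratio will be reported as combining growth and migration.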